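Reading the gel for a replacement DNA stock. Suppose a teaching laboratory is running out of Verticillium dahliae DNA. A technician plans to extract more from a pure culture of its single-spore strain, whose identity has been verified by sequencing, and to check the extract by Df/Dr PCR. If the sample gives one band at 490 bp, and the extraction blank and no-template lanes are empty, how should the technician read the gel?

This gel would be a pass. To see why, consider what question the band is being asked to answer.

When the task is to name an unknown isolate, a Df/Dr band can mislead. DNA from pure cultures of Gibellulopsis nigrescens can give a product of the same size, a problem known from one laboratory and still unexplained. Even a convincing colony with a convincing band can therefore receive the wrong name. New identifications that matter call for a G. nigrescens control and an ITS sequence placed in a reference tree.

The technician, however, starts with a pure strain that has already been identified by sequence. Its name does not depend on this gel. The PCR only has to show that the new extract yields the expected product, while the empty blanks show no sign of target DNA entering during extraction or reaction setup. Sequencing again would answer a question that is already settled.

The technician should record the result, label the tube with the strain and date, and put the stock into use.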